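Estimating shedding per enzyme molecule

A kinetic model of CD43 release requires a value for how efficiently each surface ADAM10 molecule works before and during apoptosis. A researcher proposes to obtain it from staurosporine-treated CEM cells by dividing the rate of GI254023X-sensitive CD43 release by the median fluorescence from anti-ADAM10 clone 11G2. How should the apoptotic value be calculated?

The proposed denominator cannot serve as a molecule count. Apoptosis drives 11G2 staining toward background in these cells as ADAM10-dependent shedding accelerates, so the quotient soars whether or not the protein has left. Retain the release rate, but measure abundance without that epitope. One approach to try is to sort intact cells by annexin V, surface-biotinylate equal numbers on ice, and immunoblot the streptavidin-bound fraction for mature ADAM10. Until such a measurement supplies the denominator, enter shedding in the model as activity per cell.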